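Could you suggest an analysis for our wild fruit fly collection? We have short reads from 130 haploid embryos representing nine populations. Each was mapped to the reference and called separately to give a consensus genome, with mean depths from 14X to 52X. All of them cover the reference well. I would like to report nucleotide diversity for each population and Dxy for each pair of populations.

The usual move is to keep sites called in nearly every fly, but variable sites fail most often, so this can discard most variation and favor reference-like sequence. Your shallow genomes will already look too similar to the reference, despite their good coverage.

Choose genomes instead. Plot each one's distance to the reference against depth, and retain those above where the curve flattens. For each retained pair, divide differences by all sites called in both, tolerating gaps in other flies. Average within populations for π and between them for Dxy. Compare shallower flies only with others of similar depth.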